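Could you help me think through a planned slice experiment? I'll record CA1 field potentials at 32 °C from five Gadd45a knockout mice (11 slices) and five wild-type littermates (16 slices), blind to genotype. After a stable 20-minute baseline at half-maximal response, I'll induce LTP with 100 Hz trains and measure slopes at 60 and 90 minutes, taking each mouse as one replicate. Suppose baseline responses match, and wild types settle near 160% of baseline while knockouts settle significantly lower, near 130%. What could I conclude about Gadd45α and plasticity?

Let's draw the two curves, both starting at 100%, with one settling at 160% and the other at 130%. The knockouts keep about half the potentiation. What, besides a difference in plasticity, could open that gap?

We can start with the stimulus. If knockouts began closer to their response ceiling, or had much weaker transmission, the same trains could give less apparent LTP. But we set each slice to half-maximal, the baseline responses match, and measuring the initial slope limits contamination by population spikes. There is little room there for a twofold difference in potentiation.

Then we follow the slice through cutting, recovery and perfusion. Cutting injures tissue, and warm, submerged tissue can run short of oxygen. Since Gadd45α is a stress-response protein, might knockout slices simply run down faster? They would need to lose nearly a fifth of their response, 130 divided by 160, after holding steady through baseline. A temperature of 32 °C is ordinary for recordings this long, and both genotypes meet the same solution, tubing and electrodes. With matched, stable baselines, selective rundown of that size is unlikely, and steady fibre volleys and a plateau between 60 and 90 minutes would weigh further against it.

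Finally, we ask what the deletion tells us. Assuming it is constitutive, the protein has been missing from every cell throughout development. That limits what we can say about where and when it acts, but leaves the genotype effect intact.

We could therefore conclude that Gadd45α is needed for full-sized CA1 LTP under this protocol: its loss cuts potentiation at 60 to 90 minutes from about 60% to about 30%, without an evident change in baseline transmission. LTP is reduced but still present. Comparing the first minutes after the trains would help us separate weaker induction from poorer maintenance, while claims about an acute adult role or memory would need their own experiments.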